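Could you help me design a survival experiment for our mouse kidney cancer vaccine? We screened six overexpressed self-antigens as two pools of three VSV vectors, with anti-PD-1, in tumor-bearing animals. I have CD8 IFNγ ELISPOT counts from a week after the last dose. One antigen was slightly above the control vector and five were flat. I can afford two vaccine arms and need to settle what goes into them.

Repeat the screen with a harvest about 30 days after the last dose before you fill either arm. Your counts come from the antiviral peak, whereas CD8 responses to self-antigens can take weeks longer to develop. At a third of the full dose, any of the five flat antigens could be immunogenic and still invisible.

1. Fix harvest dates beforehand, and start treatment early enough for controls to reach them. Record deaths, since survivors can inflate late averages.
2. Give every candidate the same dose. Include anti-PD-1 alone and an irrelevant-antigen vector matched for total dose and antibody.
3. Subtract unstimulated spots, express counts per million CD8 cells, and shortlist antigens that exceed vector controls from that harvest.
4. Rerun pooled negatives individually at full dose. Day 30 is a starting point drawn from sparse evidence, so follow marginal upward trends longer.
5. Build your two arms from the late shortlist, and compare survival with both control groups. An immunogenic antigen may add nothing to blockade alone, so spots cannot substitute for that comparison.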